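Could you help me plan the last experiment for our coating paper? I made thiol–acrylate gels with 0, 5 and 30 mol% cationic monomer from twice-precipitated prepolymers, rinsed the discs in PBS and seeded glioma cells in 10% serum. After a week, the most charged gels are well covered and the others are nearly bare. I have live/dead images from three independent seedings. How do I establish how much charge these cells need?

First check whether they need any. Even with purified prepolymers, rinsed gels can suppress colonization, probably through leachable residues whose effect strong charge masks. Split every formulation into rinsed discs and discs dialyzed for several days in excess water, changed daily. Give both groups an hour in 70% ethanol, three sterile PBS washes and an hour in medium, then seed together. Compare cationic-to-neutral live density ratios on days 3 and 7. Even a tenfold gap may close, though evidence across systems is thin. If neutral gels catch up, charge is unnecessary.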